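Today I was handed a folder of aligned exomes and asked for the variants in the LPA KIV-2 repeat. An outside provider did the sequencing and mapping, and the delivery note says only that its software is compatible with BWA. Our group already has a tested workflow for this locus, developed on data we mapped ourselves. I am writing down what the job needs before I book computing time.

I could simply extract and realign to one unit, but I would inherit the provider's division of reads between KIV-2 and its neighbors. Missing reads would stay missing, and intruders would resemble variants. Compatibility does not guarantee our tested accuracy. Unless the headers prove an identical pipeline, I will group each entire BAM by name, convert it to paired FASTQ, and remap genome-wide with our validated aligner, version, options and reference before extracting. Evidence on which differences matter is thin, so I will skip this only if a subset run both ways gives matching calls.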